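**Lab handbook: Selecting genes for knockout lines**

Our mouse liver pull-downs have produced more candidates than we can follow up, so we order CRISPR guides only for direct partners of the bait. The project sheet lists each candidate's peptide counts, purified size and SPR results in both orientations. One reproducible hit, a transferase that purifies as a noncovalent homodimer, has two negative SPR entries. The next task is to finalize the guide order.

1. **Hold the decision on the transferase.** The bait may bind free subunits in lysate at a site covered by dimerization. Both SPR entries would miss this, and we would omit a real partner.

2. **Amine-couple a small amount with light activation, and log the response.** Most dimers must be anchored by just one subunit so that the other can leave.

3. **Pulse with 10 mM glycine for 30–60 seconds.** Begin at pH 3 and approach pH 2 only if necessary, since irreversible unfolding invalidates the test.

4. **Require the immobilized response to fall by half in running buffer.** This is our evidence that monomers remain. A smaller loss makes the entry "unresolved."

5. **Rerun bait at 0.05–25 µM.** Include an unrelated analyte and an unrelated acid-treated protein surface, because acid can make proteins sticky.

6. **Complete the order.** Include the gene if binding is specific and rises with concentration, and label it "binds monomer." Omit it if the halved surface is also negative. Whether the interaction matters in cells still has to be tested.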